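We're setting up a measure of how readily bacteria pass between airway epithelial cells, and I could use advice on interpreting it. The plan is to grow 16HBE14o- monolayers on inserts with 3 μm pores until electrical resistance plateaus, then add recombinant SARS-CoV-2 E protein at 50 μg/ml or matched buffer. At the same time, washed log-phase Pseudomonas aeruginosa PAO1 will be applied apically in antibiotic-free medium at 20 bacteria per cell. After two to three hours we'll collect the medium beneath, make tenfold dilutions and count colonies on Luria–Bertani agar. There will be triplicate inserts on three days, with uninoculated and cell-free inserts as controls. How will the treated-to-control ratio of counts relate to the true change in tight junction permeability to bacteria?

If this gave you a wrong answer despite clean controls, the likeliest blind spot would be the route, because a colony cannot tell you whether its ancestor crossed a junction or a hole left by a dead cell. Uninoculated and cell-free inserts cannot show that either.

For holes to explain your ratio, the protein would have to cause extra cell loss within three hours, alone or together with the bacteria. Even modest loss could matter against a tight baseline. However, PAO1 lacks the rapidly lytic effector ExoU, polarized monolayers are fairly resistant from the apical side, and washing removes accumulated secreted products. Substantial killing usually takes longer, and the buffer arm receives the same inoculum. Rapid toxicity from the protein is less certain, but nothing here points to it, so I consider this the less likely explanation.

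Growth is the other hidden step, since bacteria may double several times during the assay. That inflates both counts by a similar factor and largely cancels, although earlier crossing in treated inserts would exaggerate the ratio somewhat.

You should expect the ratio to track the direction and approximate size of the change in bacterial passage, most plausibly between cells, provided control counts are comfortably above detection and well below the cell-free counts. It describes infected monolayers during those first hours, so it will miss later effects of the protein. Harvest both arms together, plate promptly, and use an endpoint dead-cell stain to support the attribution to junctions.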